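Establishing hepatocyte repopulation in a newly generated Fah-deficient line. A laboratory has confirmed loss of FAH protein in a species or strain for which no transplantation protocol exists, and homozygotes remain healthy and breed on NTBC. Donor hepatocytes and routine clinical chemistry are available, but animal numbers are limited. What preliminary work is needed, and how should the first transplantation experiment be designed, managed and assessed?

First establish how quickly untransplanted animals deteriorate without NTBC, because mouse schedules and weight thresholds may not transfer. Rats, for example, can develop liver failure before losing much weight. Withdraw it from three or four homozygotes on a fixed diet, observing and weighing daily and measuring ALT, AST, bilirubin, glucose and, ideally, clotting time at baseline and every two or three days. Restart at the first clear deterioration and record recovery time.

If decline is rapid or weight lags behind chemistry, pilot repeated, fixed-length cycles at a reduced dose. In rats, start with 7 days at 0.2 mg/L in drinking water, then 4 days at 5 mg/L. Slightly longer injury phases can kill, and each strain or species needs its own calibration.

For the first transplant:

- Use syngeneic or closely matched wild-type cells. Otherwise, establish immunosuppression beforehand, since rejection resembles failed selection.
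- Allocate four to six recipients and two or three identically cycled sham controls.
- Give roughly 10 to 40 million cells/kg, over 80% viable, slowly through the spleen in small animals or a portal catheter in larger ones.
- Maintain NTBC through surgical recovery, then follow your piloted cycle or, if decline was gradual, withdraw for about half to two thirds of the pilot's time to injury, allowing full recovery between cycles. Restore NTBC on schedule however well animals look. Agree early rescue criteria and humane endpoints beforehand.
- Measure FAH-positive area across several lobes at about three months, with an earlier biopsy if feasible. Expanding nodules, improving chemistry and better tolerance of cycling indicate success.

If repopulation is poor, absent donor cells suggest failed delivery or rejection, whereas persistent small clusters call for stronger selection. Bank plasma throughout so that tyrosine and succinylacetone can be measured without using more animals.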